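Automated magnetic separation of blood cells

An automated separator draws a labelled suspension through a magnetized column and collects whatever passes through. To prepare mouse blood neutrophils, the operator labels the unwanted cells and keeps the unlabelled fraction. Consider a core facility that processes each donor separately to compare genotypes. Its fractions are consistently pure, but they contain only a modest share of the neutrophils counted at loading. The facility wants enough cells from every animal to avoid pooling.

Automation does not change what is attached to a cell. Mouse neutrophils often enter the column carrying platelets and are probably retained with the unwanted material. Prewashing cannot prevent this, since it removes free platelets alone. The remedy therefore begins in the donor, which receives an approved intravenous injection of platelet-depleting anti-GPIbα, around 2 µg/g, several hours to a day before bleeding. A doubling or tripling of output is plausible, although data are sparse and kits may differ. Check output divided by input, together with activation markers, against isotype-injected animals of each genotype.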